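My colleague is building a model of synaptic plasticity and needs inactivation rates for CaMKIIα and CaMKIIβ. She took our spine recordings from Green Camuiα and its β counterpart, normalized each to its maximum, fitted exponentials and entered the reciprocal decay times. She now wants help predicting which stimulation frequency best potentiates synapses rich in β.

That prediction depends on a β rate that may reflect the tags. The design preserves α holoenzymes but appears to disrupt β in lysate. Losing phosphorylation between adjacent subunits should speed decay, even after normalization, and push the predicted frequency upward.

Before fixing the rates, compare each sensor with a singly tagged reference by fluorescence-detection size-exclusion chromatography. If uncleaved sensor elutes late, alter the linkers or add untagged subunits, confirm assembly, and record again. The neuronal effect remains unproven, so keep the present rate provisional until those recordings test it.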